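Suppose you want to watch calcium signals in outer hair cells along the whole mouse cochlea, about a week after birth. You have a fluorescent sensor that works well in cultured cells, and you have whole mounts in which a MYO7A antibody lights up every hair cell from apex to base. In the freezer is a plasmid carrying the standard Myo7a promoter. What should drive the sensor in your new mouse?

Use a different driver, and leave that plasmid in the freezer. One option is CAG, a loxP-flanked stop cassette, your sensor and polyA, in that order, crossed to Atoh1-Cre or Gfi1-Cre.

Why did the staining mislead us? The antibody sees several MYO7A isoforms at once, but the promoter follows only the canonical one. That isoform is strong in inner hair cells, weak in apical outer hair cells and essentially absent from basal ones. Basal cells probably make their MYO7A from another start site, although that is an inference. Your sensor would therefore fade out along the very axis you want to study. Screening more founders is unlikely to help, because the gradient belongs to the gene itself.

The Cre design comes from general practice, so test it at the age you will record. Image the apical, middle and basal turns with identical settings, and score inner and outer hair cells separately. Record the fraction that are positive, and divide sensor staining by MYO6 staining, which is steady along the cochlea.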